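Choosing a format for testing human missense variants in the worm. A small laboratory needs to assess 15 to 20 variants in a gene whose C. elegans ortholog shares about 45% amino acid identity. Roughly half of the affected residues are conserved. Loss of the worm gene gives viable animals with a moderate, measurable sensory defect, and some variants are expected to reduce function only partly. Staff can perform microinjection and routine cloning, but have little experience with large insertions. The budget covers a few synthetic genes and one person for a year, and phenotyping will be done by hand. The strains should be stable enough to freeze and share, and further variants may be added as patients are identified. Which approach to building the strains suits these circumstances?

I would replace the worm coding region with the human coding sequence by CRISPR, then edit each variant into that one humanized strain. This needs only one large insertion, covers nonconserved residues and gives the stable, native-locus expression needed to detect partial loss of function.

At 45% identity, rescue is uncertain, so spend the first six weeks or so testing it. Order one codon-optimized human sequence with about three synthetic introns and express it from the worm promoter, as an extrachromosomal array in the null. Try 5 to 10 ng/µl and score three lines.

If it rescues, proceed as follows:

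- Insert the same sequence using Cas9 protein and two guides. A plasmid donor with 500 to 700 bp arms and a loxP-flanked neomycin resistance and pharyngeal GFP cassette suits beginners because drug selection finds rare insertions. Allow three months.
- Unless you need native 3′ UTR regulation, start with the native promoter, GFP::T2A, human sequence and unc-54 3′ UTR, leaving the cassette downstream. A single copy with the native UTR can be transcribed yet behave like a null, possibly from too little protein, though this may vary by gene.
- Sequence the locus and confirm rescue against wild type and the null before making variants. The gap between rescued and null animals tells you how many replicates an intermediate effect will need.
- Introduce variants using single-stranded oligos with 35 to 45 base arms and silent changes that block recutting and add a genotyping site. Freeze two independent lines of each.
- Score blind on at least three days, always alongside the humanized reference and null. Start with a known benign and a known pathogenic variant, if available, and work in batches of four or five, since hand scoring will be the bottleneck.

If only the array rescues, revise the knock-in's expression design. If the human gene fails to rescue at all, edit the conserved residues directly in the worm gene, which is quick but covers only half your list. If the swap proves difficult, or would remove important intronic regulation, use single-copy insertion at a defined landing site in the null background, by MosSCI or recombinase-mediated cassette exchange, with the necessary regulatory sequences included. Keep arrays for the pilot only, because their variable dosage and mosaicism can hide mild defects.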